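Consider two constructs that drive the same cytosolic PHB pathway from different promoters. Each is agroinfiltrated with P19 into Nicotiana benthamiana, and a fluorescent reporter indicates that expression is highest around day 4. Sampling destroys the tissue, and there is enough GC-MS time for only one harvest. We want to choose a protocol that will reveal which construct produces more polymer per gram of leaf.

A PHB reading arises from everything synthesized before harvest, whereas fluorescence reflects protein present now. Ignoring polymer loss and leaf growth, content at time T is P(T) = ∫ r(t) dt, integrated from 0 to T, where r is the synthesis rate per gram.

A comparison requires P(T) to exceed the quantification limit, L. In the cytosol, r is small, so both constructs can remain below L at days 3–5, however different their rates. Peak expression therefore need not give a usable measurement.

We can enlarge the integral by extending T and by sustaining r as expression declines. Accordingly, infiltrate marked areas on day 0, deliver identical fresh mixtures there on day 5, and harvest on day 13, recording damage. Treat pathway-free controls alike, use about ten biological replicates, and compare only once the reference exceeds L and the controls. Because P retains earlier synthesis, enzymes may be undetectable by then.

This argument does not establish an optimum or either change's actual contribution. To learn those, test intermediate harvests with and without re-infiltration.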